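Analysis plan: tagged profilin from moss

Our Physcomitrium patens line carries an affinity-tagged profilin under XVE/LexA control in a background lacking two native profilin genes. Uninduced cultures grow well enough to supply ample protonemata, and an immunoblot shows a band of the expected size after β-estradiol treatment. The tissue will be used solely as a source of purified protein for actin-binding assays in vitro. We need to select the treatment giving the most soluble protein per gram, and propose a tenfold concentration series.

A tenfold series becomes misleading when inducible rescue is used to rank developmental processes by the activity they require. In moss, those transitions can all lie below 1 nM and be only twofold apart, which calls for closely spaced doses scored by phenotype. Here the tissue is only a source of protein. We need maximal yield and will infer no developmental thresholds, so the proposed series is appropriate.

1. Grow three independent batches of protonemata without inducer. Divide each into five portions of similar mass.

2. Immerse the portions in medium containing 0, 1, 10 or 100 nM, or 1 µM β-estradiol, with the same solvent concentration throughout. Keep the highest dose even if lower ones look promising, because expression in some lines continues rising to about 1 µM.

3. Harvest after 24 hours. Blot the tissue dry, weigh it and freeze it in liquid nitrogen.

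4. Extract at a fixed ratio of buffer to tissue, then centrifuge to obtain the soluble fraction.

5. Immunoblot equal extract volumes for the tag. Include dilutions of one reference extract on every blot to establish the linear range, and check transfer with a total-protein stain.

6. Calculate relative yield as the reference-normalized band signal multiplied by total extract volume, divided by both the volume loaded and the tissue mass. Plot each batch separately against dose, showing the solvent control alongside.

7. Select the concentration with the highest consistent yield of intact protein. If the top doses are indistinguishable, use the lower one. If yield is still rising at 1 µM, describe that dose as the best tested, without claiming a plateau.

8. Confirm recovery with one small purification before scaling up.

The report will give the selected concentration, exposure time and yield as production conditions for this particular line.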